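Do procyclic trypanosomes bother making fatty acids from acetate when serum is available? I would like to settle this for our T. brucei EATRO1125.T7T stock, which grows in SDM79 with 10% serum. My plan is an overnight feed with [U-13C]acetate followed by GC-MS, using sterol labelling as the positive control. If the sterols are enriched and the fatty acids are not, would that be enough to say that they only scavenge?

No, because you should expect that result from cells that do put acetate into fatty acids. In your system, [1-14C]acetate labels fatty acids and sterols about equally, while carbon-13 in fatty acids stays indistinguishable from the background of roughly 1.5%. Your positive control proves uptake, but says nothing about sensitivity in the other lipid class. The big fatty acid pool might be swamping the new label, though differences between the assays could also explain the gap.

You can get the measurement you need as follows.

1. Put 10^8 cells in 5 ml of medium with 4 mM each of acetate, glucose, threonine, leucine and proline. Add 10 µCi of [1-14C]acetate and leave them for 16 hours. Always run reference cells too, as the rates move around a good deal between experiments.

2. Make a lipid extract, share it equally between two tubes and dry it down.

3. Give the first tube an hour at 80°C in methanol and sulfuric acid (40:1). Let it cool, add water and pull the fatty acid methyl esters into hexane.

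4. Dissolve the contents of the second tube in chloroform and methanol (2:1) for the sterols.

5. Run a measured aliquot from each on its own thin-layer plate and quantify the bands in dpm.

6. Divide by the medium's specific activity, which is nominally 1,110 dpm per nmol for 10 µCi in 20,000 nmol of total acetate. Double the answer, divide by the fraction loaded, and normalise to the 16 hours and your cell number.

Expect something like 10 nmol per hour per 10^8 cells in each class. That counts only retained acetate label, so fatty acids built from other precursors are left out.

Keep your GC-MS run to identify the sterols the cells make, report its fatty acid result as below detection, and base your answer on the carbon-14 incorporation.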